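A pharmacologist would naturally assume that a drug which works by releasing carbon monoxide must measurably raise that gas in its target organ. In mice it need not, probably because the brief addition disappears into the body's own fluctuating supply. Totals are poor witnesses to changes in one small contributor.

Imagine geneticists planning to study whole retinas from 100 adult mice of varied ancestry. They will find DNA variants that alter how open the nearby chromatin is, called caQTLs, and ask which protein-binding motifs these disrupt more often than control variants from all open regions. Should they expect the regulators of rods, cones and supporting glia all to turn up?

Their comparison is another total with many contributors. A glial regulator touches few regions, making its signal the puff of added gas against a background of unrelated variants. In fly tissue, such pooling favours regulators active everywhere. The retina may well behave likewise, leaving the false impression that glial regulators contribute nothing.

Unlike the gas, however, variants have addresses and can be sorted. The team should borrow a single-cell map of open chromatin in adult retina, which can come from other mice, and test each cell type's regions separately. Both the caQTLs and the controls must come from those regions, or motifs that are simply common there will masquerade as genetic effects. After correcting for the extra tests, they should compare the results with the pooled list to see which regulators, if any, it missed.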